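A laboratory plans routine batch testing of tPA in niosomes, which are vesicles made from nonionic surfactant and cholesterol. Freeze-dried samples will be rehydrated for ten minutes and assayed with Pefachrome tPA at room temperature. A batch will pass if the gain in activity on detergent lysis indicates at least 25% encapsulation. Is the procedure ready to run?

Nothing in it verifies that confined enzyme is inactive. Restricting an activity often leaves a substantial part, so the restricted state makes a poor zero. Worm genetics offers a caution: for unknown reasons, a neuronal response can survive damage to a gene's promoter yet vanish when the gene is fully lost. If confinement likewise falls short of removal, lysis will add too little and good batches will fail.

Freeze-dried echogenic liposomes can behave this way, their enclosed tPA cleaving small substrates and so passing for external enzyme. The evidence is inconsistent between laboratories, and niosomes need their own validation.

Before adopting the procedure, expose intact vesicles, fully lysed vesicles and free tPA to a two- to fourfold molar excess of active PAI-1 for five minutes. The last two should lose nearly all activity. If the intact vesicles retain some even as PAI-1 is increased, that remainder measures shielded enzyme. Express it as a percentage of the uninhibited intact rate, and rewrite the acceptance test to count it.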